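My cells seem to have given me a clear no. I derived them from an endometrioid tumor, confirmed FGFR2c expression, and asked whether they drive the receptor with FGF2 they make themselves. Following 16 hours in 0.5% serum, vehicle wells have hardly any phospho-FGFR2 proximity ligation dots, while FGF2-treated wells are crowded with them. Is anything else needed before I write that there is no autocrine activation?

This pattern arises either when cells have no loop or when starvation has turned down their FGF2. Added ligand works in both cases, so your control cannot separate them. Repeat with 10% serum as the main condition and 0.5% beside it, measuring dots per nucleus and FGF2 staining without added ligand. If both are high in serum and fall on starvation, suspect an interrupted loop and confirm by FGF2 knockdown. Other cell types can keep FGF loops running without serum, so check yours. Your negative stands only if starvation preserves FGF2.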